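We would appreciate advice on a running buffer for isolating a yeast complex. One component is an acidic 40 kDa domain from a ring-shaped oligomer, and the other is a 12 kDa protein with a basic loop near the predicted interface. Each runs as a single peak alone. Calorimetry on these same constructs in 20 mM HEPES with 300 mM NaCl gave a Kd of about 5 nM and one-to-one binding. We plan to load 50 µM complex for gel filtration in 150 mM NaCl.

Your planned buffer is appropriate. Nearly salt-free running conditions become useful when a complex depends on a weak charge attraction that ordinary salt screens, particularly after one partner has been removed from an oligomer. Your constructs, however, already bind with nanomolar affinity in 300 mM NaCl. They need neither the ring nor low salt, and even tenfold dilution on the column leaves them about a thousand times above the Kd.

Equilibrate in 20 mM HEPES and 150 mM NaCl at the pH used for calorimetry. Mix the domain with a modest excess of the small protein, around 1.5 to 2 equivalents, incubate on ice, and spin before loading. Compare the trace with your single-protein runs under the same conditions. You should expect a somewhat earlier peak containing both components, followed by the surplus small protein.

Check the fractions by SDS-PAGE, since adding 12 kDa may shift the peak only slightly, and pool those with both bands in a steady ratio. Removing the salt here would only add risks of adsorption, aggregation and nonspecific association.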